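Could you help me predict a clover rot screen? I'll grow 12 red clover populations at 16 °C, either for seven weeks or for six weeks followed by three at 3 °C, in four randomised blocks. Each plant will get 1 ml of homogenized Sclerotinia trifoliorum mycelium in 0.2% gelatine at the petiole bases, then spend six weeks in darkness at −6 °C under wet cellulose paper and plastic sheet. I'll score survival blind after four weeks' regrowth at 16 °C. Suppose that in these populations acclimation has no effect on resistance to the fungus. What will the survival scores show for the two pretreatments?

The acclimated plants should survive much better, even with no difference in fungal resistance. Six weeks at −6 °C is itself a severe freezing test. Red clover taken straight from 16 °C will probably mostly die, especially under wet paper that encourages ice formation, whereas three weeks at 3 °C builds frost tolerance. The fungus will also grow very slowly at that temperature, so your scores will largely reflect freezing injury, which blocking and blind scoring cannot separate from rot.

Incubate at about 2–3 °C instead, and include gelatine-only controls for every population and pretreatment. Match plant size too, then compare the extra mortality caused by inoculation.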